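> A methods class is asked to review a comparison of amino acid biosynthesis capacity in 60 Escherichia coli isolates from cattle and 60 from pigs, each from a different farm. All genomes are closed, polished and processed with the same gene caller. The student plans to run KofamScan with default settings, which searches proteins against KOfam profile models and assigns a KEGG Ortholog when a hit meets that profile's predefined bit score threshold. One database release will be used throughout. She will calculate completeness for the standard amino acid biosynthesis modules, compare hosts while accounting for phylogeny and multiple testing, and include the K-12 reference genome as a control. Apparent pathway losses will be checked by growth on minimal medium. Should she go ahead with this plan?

Each completeness score requires a gene to be present in the assembly, called as a protein, scored above its profile threshold and counted within a module definition. A false host difference would need one of these steps to fail unequally between cattle and pig isolates.

Assembly gaps and sequencing frameshifts could erase real genes, but the genomes are closed and polished. Differences in gene calling or database content could create a batch effect, but one caller and one release are used throughout.

The fixed thresholds deserve more thought, because a functional protein can score just below a cutoff and be recorded as absent. This is chiefly a problem for divergent proteins from poorly represented organisms. Amino acid biosynthesis enzymes in E. coli are known to be highly conserved and exceptionally well characterised, so host-specific misses are unlikely. An awkward threshold or module definition affecting the whole species would appear as a gap in K-12, which can make all twenty amino acids. A miss confined to one lineage would be exposed when the supposedly deficient isolates grew on minimal medium.

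The reverse error is also possible, since an enzyme disabled by a point mutation can still match its profile. Some auxotrophs could therefore score as complete. However, the comparison concerns encoded pathway content, and that ordinary limit of annotation does not invalidate it.

Finally, a real difference could reflect shared farms, clonal ancestry or chance across many modules. Sampling one isolate per farm, accounting for phylogeny and correcting for multiple testing address these directly. Most modules will probably be complete in nearly every isolate from both hosts, but such a result would be a credible biological answer and no reason to loosen the thresholds.

None of these possibilities is likely to produce a misleading conclusion under the stated design, and confidence in it is high. The student should go ahead as planned, with the default settings.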